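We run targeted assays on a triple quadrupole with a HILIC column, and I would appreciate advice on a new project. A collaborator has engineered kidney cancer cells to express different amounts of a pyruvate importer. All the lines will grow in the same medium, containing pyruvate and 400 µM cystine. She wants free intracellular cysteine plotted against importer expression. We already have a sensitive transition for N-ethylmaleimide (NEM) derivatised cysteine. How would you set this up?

Build the assay around two other analytes, 1DC and 3GC, extracted without NEM. Living cells form these irreversibly from free cysteine and triose phosphates. Your lines may differ in internal pyruvate despite sharing a medium, and therefore in how much cysteine sits in the reversible adduct 2MTDC. Even dilute NEM recovers that cysteine before injection, so your existing transition could give a flat plot on any instrument.

Start with standards. Combine 2.5 mM labelled cysteine with 1 mM glyceraldehyde-3-phosphate, and separately with 1 mM dihydroxyacetone phosphate, for one hour at 37°C. Quench in ten volumes of 80% methanol containing 0.5 mM NEM and 2 mM ammonium formate, pH 7. Optimise transitions on these, allowing for the label. The natural conjugates share a positive precursor at m/z 194.0 with carboxyethylcysteine, so require matching retention and fragment ratios.

For every line, grow parallel six-well cultures for cell volume and two extractions. Give them two ice-cold saline washes on ice, then scrape one set into plain 80% methanol and the other into the quench solution, at 500 µL per well. Clarify for five minutes (17,000 × g, 4°C) and vacuum-dry 350 µL. Add 40 µL of 80% methanol per µL of cells, vortex and clarify again. Spike standards uniformly, first withholding some extract for 2MTDC because the spike introduces NEM.

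Acquire the conjugates alongside 2MTDC (negative precursor 190.0) and Cys–NEM (positive precursor 247.1). Plot each conjugate's area over its standard's, relative to the parental line. Sequestration appears as declining conjugates and increasing 2MTDC while Cys–NEM holds steady.

Importer expression could also change glycolysis or conjugate export, so assay triose phosphates and used medium. Since the evidence is indirect and covers few cell types, confirm an upward response to 50–800 µM cystine and a downward one to 0.5 µM erastin. Label the plot as a relative surrogate that accumulates over time.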